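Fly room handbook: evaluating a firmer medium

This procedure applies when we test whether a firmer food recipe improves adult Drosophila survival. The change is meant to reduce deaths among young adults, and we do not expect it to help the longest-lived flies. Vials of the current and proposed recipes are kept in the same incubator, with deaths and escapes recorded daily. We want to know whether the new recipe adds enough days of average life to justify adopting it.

Prespecify a generalized Wilcoxon test, provided a pilot supports an early benefit. Logrank can miss such a benefit because later deaths dilute or cancel it.

1. **Pilot the timing.** Plot daily mortality, −ln(1 − deaths/number at risk), on a log scale. A gap that closes favors Wilcoxon, while parallel or late-separating lines favor logrank. This advice derives from worm diets, so it needs checking in flies.
2. **Commit to the test, then run fresh, independent cohorts on both recipes.** Choosing by the smaller p-value produces excess false positives.
3. **Censor escapes and run `survdiff(Surv(day, dead) ~ recipe + strata(cohort), rho = 1)`.** Weighting by pooled survival makes early deaths count more. Show logrank (`rho = 0`) as well.
4. **Base adoption on the Kaplan-Meier mean difference and its confidence interval.** Neither a large logrank p-value nor a hazard ratio near one rules out a useful gain.
5. **Record the age at 75% mortality and check timing across cohorts.** A repeatable early benefit means fewer young flies die, without demonstrating slower aging.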